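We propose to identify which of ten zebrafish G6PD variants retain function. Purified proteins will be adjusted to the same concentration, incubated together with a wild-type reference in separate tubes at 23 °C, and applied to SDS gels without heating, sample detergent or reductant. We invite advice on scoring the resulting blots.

Review: Unequal input would be the customary objection, but the concentrations are matched. My concern is that appearance will stand in for performance, and can stay reassuring when a harder requirement fails. Pig airway cells grown for many passages in ambient oxygen look healthy, yet for unknown reasons nearly always fall apart when made to differentiate. Here, a handsome dimer band could get a dead enzyme listed as functional.

On such gels, active human G6PD is roughly 70% monomer, whereas severe variants that bind structural NADP+ poorly can remain as a slower, probably misshapen dimer. Findings vary among laboratories, and transfer to zebrafish needs testing. The applicants should express each dimer-region band separately as a fraction of monomer plus all dimers, across three independent runs. They should treat slow dimer above the wild-type level as a suspected defect, and assay both flagged and normal-looking variants to see whether that reading holds.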